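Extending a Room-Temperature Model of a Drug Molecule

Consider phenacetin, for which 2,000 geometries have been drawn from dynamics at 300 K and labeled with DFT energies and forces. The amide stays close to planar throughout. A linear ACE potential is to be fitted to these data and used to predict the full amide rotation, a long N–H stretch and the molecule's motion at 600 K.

Fix the one-body terms to isolated-atom energies before fitting anything else. Obtain E0(Z) for each element in its ground spin state, with the training calculations' settings, and form

E_bind = E_total − Σ_Z N_Z E0(Z),

where N_Z counts atoms of element Z. Fit these targets jointly with the forces. Neither center them nor allow a free constant.

Subtracting the mean usually gives marginally better test errors. However, because interactions vanish at separation, it also places free atoms level with the intact molecule. The fit then needs no deep binding well, and the twisted amide may come out downhill. Atomic references make a barrier more likely, although its height may be off.

Next, give the many-body basis an inner cutoff and add a low-degree pair basis for repulsion. Tune a smoothness penalty against both validation errors and extended reference scans, accepting somewhat larger force errors to remove false dips.

The supporting evidence is narrow, so verify fresh scans and recompute snapshots from the model's 600 K dynamics. A quantitative N–H dissociation energy also requires training on the fragments.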